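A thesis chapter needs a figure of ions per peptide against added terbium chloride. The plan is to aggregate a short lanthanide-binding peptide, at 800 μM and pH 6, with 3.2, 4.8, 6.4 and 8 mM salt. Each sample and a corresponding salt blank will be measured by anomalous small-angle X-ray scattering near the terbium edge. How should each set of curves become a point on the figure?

Fit each sample as spheres containing a peptide–terbium complex, peptide-free terbium chloride and water, and plot only the complex's ratio. The reasoning starts from the intensity:

I(q,E) = A(q) + 2f′(E)B(q) + [f′(E)² + f″(E)²]C(q).

Here f′ and f″ are terbium's anomalous corrections, and A, B and C are the nonresonant, cross and resonant terms. C depends on where terbium is concentrated, regardless of binding. Subtracting a blank removes bulk scattering but preserves any enrichment within particles. A homogeneous sphere therefore yields

apparent ratio = all particle terbium / fitted peptide content.

For this system, that would put your points roughly tenfold too high. With a salt phase, the quantity becomes

reported ratio = terbium in the complex / peptide in the complex.

To obtain it, fit A, B and C simultaneously, varying that ratio, both solute phases' densities and volume fractions, and the particle concentration and size distribution. Expect about two, counting ions outside the binding pocket. Since the phases can compensate for each other, label the axis "Ions per peptide, model-based estimate" and plot the four peptide-phase values.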